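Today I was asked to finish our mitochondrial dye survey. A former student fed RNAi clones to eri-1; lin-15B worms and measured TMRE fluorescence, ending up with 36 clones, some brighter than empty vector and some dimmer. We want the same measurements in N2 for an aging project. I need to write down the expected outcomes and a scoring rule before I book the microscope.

That eri-1; lin-15B background deepens knockdown and reaches neurons that N2 largely spares. Either could change an effect's sign, so I can't just scale everything down. I'll predict many weaker responses plus possibly a few strong reversals, though the evidence is slim and concerns another dye.

I'll run both strains together and score log2(clone / own empty vector), two-sided. Confidence intervals on opposite sides of zero earn an independent repeat. For confirmed reversals, I'll dilute the bacteria in the enhanced strain. Getting N2's direction would point to depth. Otherwise, I'll compare gut-only with neuron-only knockdown.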